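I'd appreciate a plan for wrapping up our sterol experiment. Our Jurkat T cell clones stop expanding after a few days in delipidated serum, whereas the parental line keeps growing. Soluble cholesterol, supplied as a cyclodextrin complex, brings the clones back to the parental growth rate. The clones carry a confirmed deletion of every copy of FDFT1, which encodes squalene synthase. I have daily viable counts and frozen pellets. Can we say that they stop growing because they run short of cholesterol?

Yes, that is the reasonable reading. Cholesterol rescue becomes ambiguous when synthesis has been repressed with 25-hydroxycholesterol, because the supplement can restore SREBP-2 target expression and so lift the inhibition. Your block is a deletion. No change in transcription can bring squalene synthase back, so you do not need a transcript panel to establish that the block survives rescue.

You can finish this as an ordinary supplementation experiment.

1. Seed the parental line and each clone at equal density in delipidated serum, with and without cholesterol. Use one serum lot throughout, and include complete serum as a reference for healthy growth.

2. Run a short dilution series around your working cholesterol dose. Include a carrier control, remembering that empty cyclodextrin extracts membrane cholesterol and can itself harm cells.

3. Count viable cells daily in at least three independent experiments. Over the same interval for every group, calculate doublings per day as log2(final count divided by starting count), divided by the days elapsed. Record the dead fraction too, so that you can distinguish arrest from death.

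4. Compare supplemented with unsupplemented cultures within each experiment, and show each clone separately. Agreement between independent clones makes a clonal accident unlikely.

5. Measure cholesterol in the pellets and normalise it to cell number or protein. You need this if you want to say that cellular cholesterol fell, although a total measurement will not resolve particular membranes.

If the rescue holds across clones, report that cells lacking squalene synthase depend on external cholesterol for growth, and that supplying it bypasses their defect in sterol synthesis. Put the growth curves and dose response in the main figure, with the cholesterol measurements beside them.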